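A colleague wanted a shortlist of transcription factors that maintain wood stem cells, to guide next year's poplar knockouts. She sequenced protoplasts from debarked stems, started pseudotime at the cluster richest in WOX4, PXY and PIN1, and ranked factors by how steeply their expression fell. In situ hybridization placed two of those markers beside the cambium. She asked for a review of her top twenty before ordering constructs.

Such protoplasts come from the surface left after most initials depart with the bark. Rays remain, express those markers and reach the cambium, so even the staining could reflect rays. Her shortlist may therefore describe a differentiated endpoint.

Before ordering, she should sequence microdissected rays, vessels and fibers, and identify their clusters by agreement between transcriptome-wide correlation and shared upregulated genes. She should then seek origins among the other clusters and rerank. Other groups report mixed results, so she must check whether her starting cluster actually matches rays.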